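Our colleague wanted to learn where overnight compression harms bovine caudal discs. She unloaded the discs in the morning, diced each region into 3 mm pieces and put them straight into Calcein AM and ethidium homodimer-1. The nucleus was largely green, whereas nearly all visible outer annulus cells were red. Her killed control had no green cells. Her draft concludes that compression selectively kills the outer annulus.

The conclusion is premature, because healthy discs can give the same picture. Even in diced outer annulus, calcein misses living cells while ethidium labels dead ones, so roughly 90% viability can look like 3%. Her killed control contains no living cells to miss. She should repeat the experiment, treating all pieces with 1 mg/mL Collagenase P for 1 hour at 37°C before staining, and process a freshly dissected disc alongside. Each region of that disc should read above about 85% before she attributes any death to compression.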